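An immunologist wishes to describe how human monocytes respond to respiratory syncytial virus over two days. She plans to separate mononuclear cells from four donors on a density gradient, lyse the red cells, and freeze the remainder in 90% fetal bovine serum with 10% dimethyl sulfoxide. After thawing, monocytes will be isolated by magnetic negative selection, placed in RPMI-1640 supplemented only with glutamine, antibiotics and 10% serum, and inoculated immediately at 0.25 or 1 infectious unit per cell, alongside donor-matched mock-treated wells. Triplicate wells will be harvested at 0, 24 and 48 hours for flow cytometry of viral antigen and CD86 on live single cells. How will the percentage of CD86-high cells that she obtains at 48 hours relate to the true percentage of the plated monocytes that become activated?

Her figure will describe the monocytes that survive and are recovered, and will probably overstate the percentage of plated cells that became activated.

Monocytes readily undergo apoptosis in culture without a survival signal such as M-CSF or GM-CSF. Serum gives only partial support, and freezing adds stress, so a substantial share may die by 48 hours. That loss is unlikely to be random, because viral stimulation and the resulting cytokines tend to rescue activated cells while unstimulated ones die. Gating on live cells then shrinks the denominator. For illustration, if 30 of 100 plated cells activate and survive, but only 20 others remain, she will measure 60% instead of 30%.

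Mock wells cannot correct this, since their survival will differ. Virus-induced death or poor recovery of adherent activated cells could push the other way, so the size of the bias needs measuring. She should collect both floating and attached cells, use counting beads at every harvest, and report viable recovery and CD86-high cells per cell plated alongside the percentage.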